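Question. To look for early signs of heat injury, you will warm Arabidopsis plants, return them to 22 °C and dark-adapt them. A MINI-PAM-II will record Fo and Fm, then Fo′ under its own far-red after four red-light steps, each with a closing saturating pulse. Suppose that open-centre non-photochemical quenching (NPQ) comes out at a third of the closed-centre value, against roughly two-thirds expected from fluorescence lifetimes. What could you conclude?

Model answer. The open value comes from a small contrast across which both the leaf and the equipment change state. Such a contrast cannot be assigned to the specimen until the equipment's share is known.

Here, engaging far-red can increase the measuring light, elevating Fo′ but not Fo. This hides open-centre NPQ, so even an uninjured leaf could give a low ratio. No effect of heat has yet been shown.

Measure an inert fluorescent standard with and without far-red at the same settings, and divide far-red readings by the resulting factor. Subtract photosystem I fluorescence and recalculate, treating unheated controls likewise. Then regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf, taking F′ with centres reopened, just before the pulse that gives Fm′. Accept a reduced ratio only if both this slope and the corrected direct estimate fall below those of the controls.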